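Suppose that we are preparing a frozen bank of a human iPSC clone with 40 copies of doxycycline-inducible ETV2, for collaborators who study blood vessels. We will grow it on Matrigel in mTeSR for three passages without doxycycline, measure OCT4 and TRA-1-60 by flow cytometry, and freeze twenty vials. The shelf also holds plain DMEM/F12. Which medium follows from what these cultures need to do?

The fraction of cells positive for OCT4 and TRA-1-60 reflects how many remain undifferentiated, and the number of vials depends on how well they multiply. Both requirements call for a medium that supports self-renewal, which mTeSR does.

Plain, insulin-free DMEM/F12 becomes the better choice when doxycycline is applied to nearly confluent high-copy cells, where it gives higher endothelial purity. These cultures receive no doxycycline, so they never enter that step. It follows that we should grow all three passages in mTeSR, stain as planned and freeze the bank.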